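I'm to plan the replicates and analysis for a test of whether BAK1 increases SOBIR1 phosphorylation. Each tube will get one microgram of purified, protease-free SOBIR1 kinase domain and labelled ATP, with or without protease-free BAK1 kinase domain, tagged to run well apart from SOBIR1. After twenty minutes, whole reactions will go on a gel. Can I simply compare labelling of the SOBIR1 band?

Leaving a partner out withdraws everything it provides, so I should ask what else differs. In leaves, silencing BAK1 lowers SOBIR1 abundance, although killing SOBIR1's kinase raises it. A weak signal there might just mean less receptor, and I'd need dominant-negative BAK1 and phosphorylation per unit of receptor.

For that to happen, though, the amount of receptor must be free to change. Here my pipette sets it. Nothing makes or degrades protein in these tubes, and I load everything, so a weaker band means less labelling of the same amount of SOBIR1.

I'll run paired reactions from three independent preparations, subtract background, and compare the bands directly within each pair.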